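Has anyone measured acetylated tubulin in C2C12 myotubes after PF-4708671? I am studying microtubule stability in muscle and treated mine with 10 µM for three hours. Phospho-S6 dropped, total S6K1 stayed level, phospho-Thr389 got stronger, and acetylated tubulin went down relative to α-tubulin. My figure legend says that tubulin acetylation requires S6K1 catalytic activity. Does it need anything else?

Your stronger Thr389 band shows that the drug changed S6K1's own phosphorylation while blocking catalysis. Dephosphorylated S6K1 may support acetylation non-catalytically, so losing that form could also explain your result, even with total protein unchanged. This model is tentative, especially in muscle. For now, write that PF-4708671 lowers tubulin acetylation. Then deplete S6K1 and compare rescue by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic versions. Rescue by the kinase-dead protein would argue against your legend. Also give the drug to depleted cells to check for off-target action.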